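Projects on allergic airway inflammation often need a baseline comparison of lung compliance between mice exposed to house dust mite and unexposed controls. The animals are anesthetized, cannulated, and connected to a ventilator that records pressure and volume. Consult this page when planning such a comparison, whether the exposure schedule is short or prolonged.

The same inflamed lungs can appear about 3% less compliant by oscillometry, 6% by partial pressure–volume loops, and 35% by full-range loops that start airless.

1. Designate full-range compliance as the main outcome. A handful of mice per group can reveal its decline, whereas smaller maneuvers need dozens to hundreds.
2. Schedule measurements one to three days after exposure ends, because the deficit roughly halves by day ten.
3. Complete other mechanics before degassing, which is fatal. Maintain deep anesthesia through about five minutes of pure oxygen ventilation and five of airway occlusion. Oxygen absorption gives all lungs a common starting volume.
4. Raise pressure gradually to 40 cmH₂O and lower it to −10, watching for leaks, which falsify volumes.
5. Compute ΔV/ΔP over one linear deflation window, conventionally 3–7 cmH₂O, because slope varies along the curve.
6. State the maneuver with every result. Even a tight oscillometric confidence interval around zero difference cannot exclude a large full-range loss.
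7. Pilot other strains, sexes, or allergens, as the evidence is limited to female BALB/c mice from a single laboratory.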